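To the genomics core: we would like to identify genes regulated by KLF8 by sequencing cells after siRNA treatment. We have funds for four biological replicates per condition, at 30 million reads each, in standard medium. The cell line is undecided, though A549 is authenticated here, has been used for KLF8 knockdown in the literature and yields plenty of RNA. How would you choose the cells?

Statistical power is the common concern, but your replication and depth are reasonable. The weak point is letting prior use vouch for the presence of a target. Fold-change validation can pass on a trace of transcript, while siRNAs alter unintended genes whether or not their target is there. You could therefore receive a reproducible list of off-target changes and call it the KLF8 programme.

We would advise against assuming that A549 will do. Untreated, it carries under half a part per million of KLF8 mRNA, which is next to none. Send us your candidate lines, and we will extract control samples from several unrelated RNA-seq studies of each, dropping lines where KLF8 stays below one part per million while the housekeeping gene TBP is well detected. Then test your stocks by qPCR, treating a Ct in the mid-thirties as a warning, and check protein with a validated antibody. We will book sequencing once one line clearly expresses KLF8.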